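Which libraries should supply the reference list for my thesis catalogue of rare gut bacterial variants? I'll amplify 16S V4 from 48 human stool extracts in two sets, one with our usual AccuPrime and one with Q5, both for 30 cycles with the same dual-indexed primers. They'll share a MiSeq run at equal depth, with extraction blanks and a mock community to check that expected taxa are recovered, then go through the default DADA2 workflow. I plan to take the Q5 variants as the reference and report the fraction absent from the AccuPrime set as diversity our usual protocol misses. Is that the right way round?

Q5 makes fewer substitutions, which is the obvious reason to trust its list. Yet scattered substitutions are what DADA2 is best at removing, so much of that advantage disappears downstream. I am more concerned with what else happens during 30 cycles on a mixture of closely related templates.

Incomplete products can anneal to another organism's 16S and be extended into chimeras, especially late in the reaction. High fidelity does not prevent this, and a processive proofreading enzyme can produce more of them, depending on conditions. Default chimera removal catches many, but can miss those with scarce parents or multiple crossovers. The survivors are cleanly read, uncommon sequences, just like the variants wanted for the catalogue. Q5's exonuclease can also trim mismatched primer ends and recover real taxa that would otherwise amplify poorly. A Q5-only sequence could therefore be either a discovery or an artefact.

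The shared run and equal depth remove most sequencing differences, dual indexing limits misassignment, and the blanks address extraction contaminants. None of these detects chimeras made from stool DNA. Nor does recovering the expected mock taxa, since a library can contain all of them plus many inventions.

Each PCR also samples only a small aliquot, and DADA2 discards singletons by default. Even two AccuPrime libraries would disagree about rare variants, so the proposed fraction would be above zero with identical enzymes. Swapping the reference would keep that problem.

I would build the reference from variants found with both enzymes in the same extract, accepting that it is conservative and that recurrent chimeras remain a risk. List the rest as enzyme-specific candidates, without calling them missed diversity. The one check I would add uses data already planned: compare every mock variant with the known sequences, including all operon copies, and count the unexpected ones for each enzyme. If Q5 yields more, treat its excess in stool as suspect. If both are clean, its candidates become more credible, but stay outside the reference, because a simple mock understates the opportunities for chimeras in stool.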